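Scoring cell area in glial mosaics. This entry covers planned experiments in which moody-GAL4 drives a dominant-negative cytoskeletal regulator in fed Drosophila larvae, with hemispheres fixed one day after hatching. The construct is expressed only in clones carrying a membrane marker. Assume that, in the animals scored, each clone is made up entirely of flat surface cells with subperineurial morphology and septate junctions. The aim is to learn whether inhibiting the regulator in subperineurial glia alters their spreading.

The standard practice is to credit a moody-GAL4 phenotype to subperineurial glia. That falls short when the entire driver pattern is used at this stage, since the labeling also takes in nearly half of neuropil glia. In these mosaics, however, only clones express the construct, and none contains a neuropil cell. The standard reading therefore holds.

1. Rear experimental and marker-only control animals together under the same conditions, because age and feeding affect cell size.
2. Image each clone through its full depth, because these cells curve over the hemisphere and one plane misses part of the outline.
3. Trace cell areas with genotypes concealed, so that expectations do not shift the boundaries.
4. Average the areas within each larva before comparing groups, because cells from one animal are not independent replicates.
5. Omit a driver-wide subtype count and any extra cross to protect neuropil glia, because the expressing cells are already identified.
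6. Report any difference from control clones as an effect of inhibiting the regulator in subperineurial glia.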